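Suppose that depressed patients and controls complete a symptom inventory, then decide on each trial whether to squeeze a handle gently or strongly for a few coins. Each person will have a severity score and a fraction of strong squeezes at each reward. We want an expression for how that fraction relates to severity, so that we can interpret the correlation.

Separate out those who choose the strong squeeze every time, and compute the association with and without them. The reason follows from their fixed score of 1.

Let p be their share, m everyone else's mean choice fraction, and d their mean severity minus everyone else's. The overall choice mean is p + (1 − p)m. Splitting the covariance between severity and choice into within-subgroup and between-subgroup parts gives

C = (1 − p)C′ + p(1 − p)d(1 − m),

where C′ is the covariance among the others.

In some grip samples, these responders are about three times as frequent among depressed patients as controls, which tends to make d positive. The second term then pushes the association upward, especially at low reward, where m is small. A pooled correlation hides this contribution.

Not every lab finds the imbalance, so count them in your own groups and obtain both correlations with confidence intervals. Neither is automatically truer, because exclusion selects on the outcome. If the counts are high or unequal, or the correlations diverge, report both, and call a negative association found only after exclusion preliminary.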